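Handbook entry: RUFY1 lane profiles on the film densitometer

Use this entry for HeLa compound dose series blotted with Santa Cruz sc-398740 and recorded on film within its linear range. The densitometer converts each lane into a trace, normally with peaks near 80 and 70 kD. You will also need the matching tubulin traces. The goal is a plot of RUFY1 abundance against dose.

Peaks arise wherever antibody binds, including on unrelated proteins. In HeLa, this antibody's 70 kD peak outlasts RUFY1 knockdown, making it non-specific despite its isoform-like size.

1. Integrate only the 80 kD peak above a clear baseline, because adding its neighbor flattens the dose response.
2. Divide by tubulin, then by the mean vehicle ratio, to obtain loading-corrected fold changes.
3. Label the axis "long-isoform RUFY1", because the short form goes unmeasured.
4. Test each antibody lot on knockdown lysate, because existing validation is sparse.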